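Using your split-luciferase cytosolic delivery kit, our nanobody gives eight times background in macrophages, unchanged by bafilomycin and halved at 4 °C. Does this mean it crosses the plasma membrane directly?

No, those results don't establish direct entry. My first suspicion is that much of the signal forms outside the cells. Endocytosis essentially stops at 4 °C, and most protein translocation slows greatly, so retaining half the signal suggests that the nanobody is meeting accessible reporter.

The likeliest source is the large luciferase fragment leaking from damaged macrophages. The quickest test is to remove the medium after incubation, spin out any cells, and read it separately from the washed monolayer. Also add nanobody to conditioned medium from untreated reporter cells. Substantial light in either medium sample shows extracellular complementation. Gentler handling, washing before reading and a membrane-impermeant, inactive competitor peptide, if available for your reporter, should reduce it.

Next, the preparation itself may damage membranes, particularly if it is aggregated or strongly cationic. Titrate from about 10 nM to 1 µM alongside an LDH or dye exclusion assay. If signal tracks damage, lower the dose, repurify by size exclusion and check endotoxin. Make sure you are reading intact cells, because lysis lets surface-bound and endosomal nanobody complement too.

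The background may also be underestimated. If it comes from cells without nanobody, add tagged nanobody plus substrate on cells lacking the reporter, and compare an irrelevant tagged nanobody on reporter cells. Read all plates at the same temperature, since a cold plate alone could explain the halving. Wash before rewarming and read promptly, as uptake resumes within minutes.

The bafilomycin result doesn't exclude endosomes, because escape need not depend on acidification. The treatment, typically 100 nM starting an hour beforehand, may also leave enough acidity for escape. That may not apply to your macrophages, so check with a pH-sensitive dextran and compare 10 to 20 mM ammonium chloride, making sure it spares the luciferase readout.

If the signal survives these controls in healthy cells, you probably have real delivery. Normalise it to a digitonin-permeabilised well and run a time course from five minutes to four hours. Rapid entry that persists when transferrin and dextran uptake are demonstrably blocked would support direct crossing, which I'd confirm independently, for example by relocalisation of a cytosolic target.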